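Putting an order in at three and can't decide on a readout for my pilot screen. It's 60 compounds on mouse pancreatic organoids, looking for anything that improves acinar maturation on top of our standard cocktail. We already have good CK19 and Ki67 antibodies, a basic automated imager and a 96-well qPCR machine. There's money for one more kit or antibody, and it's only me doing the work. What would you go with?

Order a CPA1 antibody and make it an imaging screen. The R&D Systems goat anti-mouse CPA1 is widely used, provided you have a compatible secondary (donkey anti-goat, with no goat-raised secondaries in the mix). Otherwise, choose a host you can already detect alongside CK19.

Acinar conversion in these organoids is usually weak and patchy, so imaging can catch a few positive cells that a whole-well assay would miss. It also spares you a couple of hundred RNA preps.

1. Test the antibody first on adult pancreas, expansion organoids and your standard cocktail. You need bright acini and room for the cocktail signal to rise.
2. Seed small fragments on a thin matrix layer in imaging plates, if your cocktail works that way, because a basic imager struggles with domes.
3. Run one dose in triplicate, using known active concentrations or about 5 µM, with matched DMSO. That fits on four plates using the inner 60 wells, with cocktail-only controls on each.
4. Fix in room-temperature 4% PFA for 20 to 30 minutes and wash gently, since fixation loosens the matrix. Stain for CPA1, CK19 and nuclei, adding Ki67 if you have a channel.
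5. Score CPA1-positive area as a fraction of organoid area, and use nuclear counts to flag toxicity. Exclude lumens, where debris stains nonspecifically. Falling CK19 or Ki67 alone isn't a hit.
6. Retest the best five to ten by qPCR for Ptf1a, Bhlha15, Amy2 and Cela1. CPA1 also marks embryonic progenitors, so this is your check on maturity.

If your cocktail keeps dexamethasone or picropodophyllin throughout, include wells with them withdrawn on day 4. In acinar-derived organoids they start redifferentiation, but leaving them in can blunt the late enzyme rise even as CK19 and Ki67 fall.

I'd buy an amylase activity kit instead only if your cocktail already gives measurable amylase, or your imager can't resolve CK19 staining in these cultures. In that case, assay washed lysates and normalize to DNA, since matrix distorts protein measurements. If you have a stained plate, put it on the imager before three.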